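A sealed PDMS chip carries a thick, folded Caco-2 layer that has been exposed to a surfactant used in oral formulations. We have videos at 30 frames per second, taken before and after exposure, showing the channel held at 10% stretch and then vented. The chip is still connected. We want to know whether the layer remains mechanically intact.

Device and tissue deform together, so their stiffnesses k and damping coefficients η add. After venting, η·dε/dt + k(ε − ε_rest) = 0, giving

ε = ε_rest + A·exp(−t/τ_c), where τ_c = (η_device + η_tissue)/(k_device + k_tissue).

Steady stretch depends only on stiffness, which PDMS dominates. Tissue damping can nevertheless lengthen τ_c by about half.

Therefore, fit each recovery after any jump, strip the cells and remeasure through the same lines. Damage shifts τ_c toward that baseline. The mechanism is inferred and labs' results vary, so check against junction imaging.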